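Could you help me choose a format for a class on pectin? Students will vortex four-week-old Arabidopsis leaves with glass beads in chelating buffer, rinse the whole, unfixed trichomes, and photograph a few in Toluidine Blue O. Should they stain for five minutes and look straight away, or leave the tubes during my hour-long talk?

A quick stain on whole cells does make me pause, since a reagent that cannot get in makes its target seem absent. That requires the cells to remain hard to enter after preparation. Gently stirred trichomes probably do: most are still pale at five minutes and need about an hour, so a class could wrongly decide that they lack pectin.

Your students are vortexing, however. Trichomes released that way mostly turn pink-purple within five minutes, probably because the agitation injures them.

Go with the five-minute version, since waiting would add nothing that this exercise needs. Have each student mix 20 µL of rinsed suspension with 20 µL of 0.02% aqueous dye, wait five minutes, and mount it wet for brightfield. They should find even or speckled pink-purple, indicating acidic pectin.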